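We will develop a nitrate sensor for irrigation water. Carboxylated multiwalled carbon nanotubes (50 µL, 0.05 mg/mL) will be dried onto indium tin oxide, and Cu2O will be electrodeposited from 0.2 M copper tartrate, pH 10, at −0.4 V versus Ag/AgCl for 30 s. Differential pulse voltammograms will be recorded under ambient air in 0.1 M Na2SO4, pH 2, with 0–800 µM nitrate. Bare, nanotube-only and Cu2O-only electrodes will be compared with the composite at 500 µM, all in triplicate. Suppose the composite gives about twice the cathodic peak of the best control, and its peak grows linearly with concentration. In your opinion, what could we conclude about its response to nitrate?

You could conclude that the composite responds to nitrate, linearly over the range tested up to 800 µM, and that it gives about twice the signal of the best control at 500 µM in this electrolyte.

The concentration series is the strongest evidence. Nitrate is the variable being changed, and copper surfaces catalyse its reduction in acid, so a cathodic peak that grows with it is most simply read as nitrate reduction. The controls show that the combination performs better than either component alone. That fits with the nanotubes providing a larger conducting surface for the copper deposit, although it does not require each catalytic site to be more active.

Since the measurements are made under air, could oxygen account for the signal? Air-saturated water holds roughly 250 µM oxygen, enough to give a real cathodic current. To produce the calibration slope, however, that current would have to rise in step with nitrate. All the standards share the same air exposure and electrolyte, and less than 1 mM of added nitrate has essentially no effect on oxygen solubility. Oxygen therefore contributes a background, which your zero-nitrate scan already captures.

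That background can differ between electrode types, but it is unlikely to explain the doubled peak. On copper, oxygen reduction generally begins at less negative potentials than nitrate reduction and is approaching a plateau where nitrate peaks. Differential pulse voltammetry largely rejects current that changes little with potential, so oxygen should add little to a peak measured above its local baseline. Working under air is reasonable here, especially for a sensor intended for aerated water.

Report the slope as the sensitivity, together with the linear range and the roughly twofold improvement with its triplicate spread, all for 0.1 M Na2SO4 at pH 2. The composite is the electrode to take forward to irrigation samples.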